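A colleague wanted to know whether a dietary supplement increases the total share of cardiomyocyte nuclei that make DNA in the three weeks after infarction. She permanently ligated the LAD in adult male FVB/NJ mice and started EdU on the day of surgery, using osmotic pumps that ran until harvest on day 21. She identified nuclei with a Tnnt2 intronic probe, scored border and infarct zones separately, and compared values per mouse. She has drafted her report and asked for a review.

The design supports the comparison she wants. An early start to EdU causes trouble when it consists of a few injections that end within the first week. Each dose clears quickly, and cardiomyocyte DNA synthesis in these mice does not peak until about days 12–15, so such a course can understate the peak tenfold or more.

Her pumps supplied label through day 21. Nuclei that replicated late in the second week had access to EdU, as did any that the supplement pushed a few days earlier or later. She does not need another cohort.

She should keep her calculation of 100 × double-positive nuclei / all probe-positive nuclei for each zone and report the group difference with a confidence interval, using mice as replicates. Her nuclear probe already guards against counting neighboring interstitial cells. The percentages describe cumulative labeling over three weeks and may exceed those from four injections. As with any EdU result, they demonstrate DNA synthesis and leave cell division unproven. The analysis can go forward as it stands.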